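Blocking the late sodium current is meant to show how much it lengthens a heart cell's electrical impulse. In mice, ranolazine blocks it yet extends the impulse, probably by hitting additional currents. The more selective drug eleclazine gives the expected shortening.

The chaperone BRICHOS is used to identify amyloid clusters that form on existing fibrils, since it obstructs that route. However, it also inactivates finished clusters that arose from free protein, so their origin is mistaken. An unrelated inhibitor leaves those clusters active.

In both cases a side activity is confused with the advertised one, and a different compound exposes the confusion.

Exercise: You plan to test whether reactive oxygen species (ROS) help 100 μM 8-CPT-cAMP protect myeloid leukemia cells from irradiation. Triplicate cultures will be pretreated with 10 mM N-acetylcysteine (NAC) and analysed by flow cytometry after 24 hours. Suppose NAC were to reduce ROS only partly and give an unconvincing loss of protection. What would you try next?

Solution: Raising the dose is tempting, but the inference would still hang on one compound, and its side activities could grow along with its intended one. NAC occupies the position of ranolazine or BRICHOS, while survival replaces impulse length or cluster activity.

In B-cell precursor leukemia, NAC becomes lethal in the presence of 8-CPT-cAMP, and at 30 mM NAC the mixture kills most cells without irradiation. Myeloid cells need their own check, but a higher dose could produce a persuasive and false demonstration of ROS dependence.

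Change the compound, as in the other two fields. Here the unwanted activity requires two reagents, so the replacement must also be tested alongside the agonist. Give 100 μM ascorbate for one hour before 8-CPT-cAMP, and compare unirradiated cultures receiving neither, either or both. Reject any scavenger whose combination clearly exceeds the single treatments in killing. If ascorbate passes, irradiate 45 minutes after the agonist and use CellROX Green two hours later to verify that ROS are suppressed before interpreting survival.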